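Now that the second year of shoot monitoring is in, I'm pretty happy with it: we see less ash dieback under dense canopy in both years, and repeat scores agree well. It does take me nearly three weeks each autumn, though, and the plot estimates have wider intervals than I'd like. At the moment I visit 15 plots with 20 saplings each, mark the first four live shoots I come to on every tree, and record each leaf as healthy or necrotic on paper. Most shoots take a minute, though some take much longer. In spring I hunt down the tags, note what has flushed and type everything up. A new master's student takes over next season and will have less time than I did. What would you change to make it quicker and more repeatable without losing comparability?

First, check whether your slow shoots are vigorous collar sprouts. These can stay healthy on badly damaged saplings, which might distort your canopy result. Rerun both years without shoots bearing over 20 leaves (a rough cutoff), and report those separately.

Then, if subsampling your data gives similar results, cut to two shoots per sapling and about 12 randomly chosen saplings in all 15 plots. Individual plot intervals will widen, so if those matter most, keep all 20 saplings. For a tighter canopy comparison, add plots.

Choose randomly among ordinary branch shoots already tagged, and use a fixed rule for replacements, since the first ones encountered favour easy reach and sprouts. Keep the same leaf scoring and dates, and recalculate earlier years on the retained subset.

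Bright flagging, a sapling map and a phone form preloaded with tag numbers should remove most of the hunting and typing. Before handing over, score two plots independently alongside the student and photograph the borderline leaves.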